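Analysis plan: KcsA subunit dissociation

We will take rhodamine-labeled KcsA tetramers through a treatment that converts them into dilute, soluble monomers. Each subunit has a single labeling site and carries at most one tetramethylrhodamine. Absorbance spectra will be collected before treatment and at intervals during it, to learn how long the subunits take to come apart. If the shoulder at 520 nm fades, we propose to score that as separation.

Each spectrum will be corrected with its matching blank. We will divide absorbance at 520 nm, where stacked dye dimers absorb, by absorbance at the 554 nm peak of unstacked dye, and plot this ratio against treatment time.

The interpretation depends on whether the dyes can reach each other in both states. When they can, stacking may rise or fall with separation, because it depends on alignment as well as contact. Within intact, detergent-solubilized tetramers of a KcsA variant heavily labeled at the inner gate, for example, acid opening increases dimer absorbance although the sites move apart. Direction in such cases has to come from anisotropy or structural evidence.

Our end state consists of dilute, soluble monomers with no more than one dye apiece. A dye on a released subunit has no partner to touch, so dissociation removes dimers whatever their former alignment. The conventional interpretation therefore applies, and no anisotropy series is required. We will score the declining ratio as subunit separation and report the time it takes to level off.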